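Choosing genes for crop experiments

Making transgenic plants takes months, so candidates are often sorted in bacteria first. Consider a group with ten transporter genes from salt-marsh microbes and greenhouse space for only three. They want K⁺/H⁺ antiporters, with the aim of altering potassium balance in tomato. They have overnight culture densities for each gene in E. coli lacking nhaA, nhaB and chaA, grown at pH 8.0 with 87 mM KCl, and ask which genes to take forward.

The choice needs a fresh screen, since that much potassium lets even empty-vector cells grow. Raising the pH to 8.5 risks discarding true antiporters. Instead, omit KCl, buffer tryptone and yeast extract broth at pH 8.0 with 100 mM HEPES–Tris, and measure density after 24 hours at 37 °C. These conditions are not widely validated, so require a known K⁺/H⁺ antiporter to rescue growth while empty-vector and Na⁺(Li⁺)-only controls fail. Recheck negatives against the vector with 87 mM KCl, and confirm positives in everted vesicles before committing greenhouse space.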